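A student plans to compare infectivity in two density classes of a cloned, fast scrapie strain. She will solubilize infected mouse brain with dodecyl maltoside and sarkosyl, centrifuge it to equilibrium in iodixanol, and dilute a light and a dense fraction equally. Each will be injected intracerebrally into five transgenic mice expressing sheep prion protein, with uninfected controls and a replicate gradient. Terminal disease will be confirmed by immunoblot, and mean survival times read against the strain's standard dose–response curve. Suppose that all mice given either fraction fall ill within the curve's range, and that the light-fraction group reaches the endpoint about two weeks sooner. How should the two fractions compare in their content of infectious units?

Survival time is an indirect measure of dose. Reading both fractions against one curve assumes that their particles produce the same disease at the same pace once infection is established. If the gradient separated a faster strain from a slower one, a two-week gap could appear with no difference in infectious units.

There is little reason to expect that here. The strain is cloned, both fractions come from the same brain material and detergent treatment, and the recipient mice are of the same line. The injected particles only start the infection. Nearly all the prions that eventually cause disease are made in the recipient over many rounds of replication, and their properties are set by the strain and host. Differences in how readily the original particles seed infection are largely part of what an infectious unit measures. The fractions were also diluted equally, and both groups fall within the calibrated range, so no extrapolation is needed.

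The shorter survival therefore means a larger infectious dose. Over the useful part of the curve, survival time falls approximately linearly with the logarithm of dose, so a modest difference in days represents a large difference in titre. If, as a rough illustration, each tenfold dilution adds one to two weeks, a 14-day lead corresponds to about 10 to 100 times more infectivity. A shallower slope would imply a larger ratio. The student should take the actual figure from her standard curve, with an interval reflecting the scatter among the five mice per group and the replicate gradient.

**The light fraction contains substantially more infectious units per volume than the dense fraction, probably by at least an order of magnitude.** The dense fraction is still infectious, since all its recipients fell ill, but at a lower titre.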